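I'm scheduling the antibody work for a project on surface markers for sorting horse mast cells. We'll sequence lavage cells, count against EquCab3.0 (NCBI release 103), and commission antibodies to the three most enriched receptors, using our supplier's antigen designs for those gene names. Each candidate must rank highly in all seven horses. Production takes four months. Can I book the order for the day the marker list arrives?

Most people would ask whether the hits will replicate, but requiring all seven horses covers that.

My concern is that only a name passes from your analysis to your supplier. Annotations sometimes attach a legitimate symbol to the wrong gene, and that error repeats perfectly in every animal.

RET will probably rank highly and look like an ideal surface receptor. In this annotation, though, the entry appears to be tryptase, a granule protease. You could wait four months for an antibody to a kinase that your data never detected.

Put a day of sequence checks before the order. See whether TPSAB1 and TPSB2 are missing, and extract each candidate's protein from the reference you counted against. True RET has around 1,100 residues. If yours has around 275, aligns well with human tryptases and retains their catalytic triad, record it as tryptase and give its slot to the next verified receptor.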